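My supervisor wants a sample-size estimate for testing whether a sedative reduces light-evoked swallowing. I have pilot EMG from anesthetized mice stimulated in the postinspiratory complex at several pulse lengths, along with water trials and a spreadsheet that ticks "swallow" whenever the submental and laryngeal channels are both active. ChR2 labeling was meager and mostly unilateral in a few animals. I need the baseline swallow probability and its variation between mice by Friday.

Both numbers depend on those ticks, so I should examine them first. I cannot assume that meager labeling just produces blanks. It can set off both muscle groups without coordinating them, and the spreadsheet would count that too. I would then be planning around an inflated baseline and the wrong variance.

I will return to the traces and subtract each submental peak time from the laryngeal one, using the water trials to confirm that normal swallows come out positive. For each animal and pattern, I will also regress burst length on pulse length. A tick survives if the submental peak leads, activity outlives brief pulses and the slope is about zero. Clear double bursts that peak laryngeal-first, stay inside the pulse and scale with it get a new column for atypical mixed responses, distinct from laryngeal activation and no response.

Then I will recalculate, list atypical mice separately and budget for injections that yield no light-evoked swallows. The connection with expression is only tentative, so I will inspect every mouse and avoid a cell-count threshold.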